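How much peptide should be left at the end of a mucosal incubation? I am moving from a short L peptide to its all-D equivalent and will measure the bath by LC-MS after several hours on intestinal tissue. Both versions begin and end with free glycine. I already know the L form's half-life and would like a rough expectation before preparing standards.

Start by doubling the L half-life, then calculate the fraction remaining as 2^(−t/doubled half-life). Assuming near-total survival could put you severalfold too high. Glycine has no handedness, so gut peptidases can still trim those ends, even beside D-residues. Take your standards down to about 1% of the dose. Look for losses from either end and from both, because the major product may shift. Evidence for this factor is limited and results vary by lab, so check it with a short time course first.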